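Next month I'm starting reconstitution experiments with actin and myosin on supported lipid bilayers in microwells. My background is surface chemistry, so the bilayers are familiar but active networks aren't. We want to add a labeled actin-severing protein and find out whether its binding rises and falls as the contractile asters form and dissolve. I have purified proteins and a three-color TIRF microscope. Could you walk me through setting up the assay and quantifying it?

Get the asters cycling before adding the severing protein, because these networks often contract once and stall. Short filaments, mobile anchors and sustained ATP give you the best chance.

Start with DOPC containing 1 to 2% nickel-NTA lipid and about 10 nM His-tagged ezrin actin-binding domain, preferably with ten histidines. Polymerize actin separately, 10% labeled, with capping protein to give filaments a few microns long. Add 100 to 500 nM, allow 20 to 30 minutes to bind, and wash gently. Use cut tips and skip phalloidin, which blocks cofilin binding.

Work near pH 7.2 in 50 mM KCl, 2 mM magnesium chloride, 1 mM EGTA and 0.1 to 1 mM ATP, with ATP regeneration and an oxygen scavenger that won't acidify the well. Gelsolin would also need free calcium. Titrate myosin II from 10 to 100 nM. If asters freeze, reduce myosin or filament length, and remove dead motors by pelleting them with actin in high salt and ATP. Then titrate your severing protein, starting around 10 to 200 nM for cofilin. It may itself help dissolve stubborn asters.

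Image actin, the severing protein and myosin every 2 to 5 seconds for 20 minutes. Include single-label wells for bleed-through, an actin-free well for membrane sticking, and a myosin-free well for baseline binding and bleaching. Cleave any His tag off the severing protein, or it will bind your bilayer directly.

For analysis, correct background and uneven illumination, track each aster, and measure all channels within the same mask. Draw it tightly, using the actin or myosin channel, because a wide mask can cancel gains in the aster against losses around it. Measure the surroundings and the whole well or field too. An aster that brightens as its surroundings dim, with a flat total, suggests redistribution along the bilayer, while a rising total suggests net binding from solution.

Any actin-binding protein brightens as actin concentrates, so the informative quantity is its ratio to actin. A flat ratio means it simply follows filament density, while a changing one suggests changing occupancy. Actin labeled in two colors shows how much that ratio varies artifactually.

Align traces to each aster's actin peak, and compare amplitude and delay across at least three independent preparations. Take occasional widefield images too, since an aster growing out of the TIRF field can appear to dissolve.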